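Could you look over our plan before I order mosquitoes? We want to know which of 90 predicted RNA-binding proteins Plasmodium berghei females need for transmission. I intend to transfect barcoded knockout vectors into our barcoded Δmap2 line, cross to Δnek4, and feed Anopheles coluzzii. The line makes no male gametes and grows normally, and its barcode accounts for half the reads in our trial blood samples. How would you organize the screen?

Most people would take those blood counts as approval and feed the whole library. However, they say nothing about Δmap2 after fertilization. In this cross, expect its barcode to drop below half and vary widely in both oocysts and gland sporozoites, which would leave your hits provisional. The evidence is narrow and gives no dependable size for the drop, so measure it in your own insectary.

1. Switch to Δhap2 and pilot one pool of about 30 mutants, with four replicates of about 50 mosquitoes.
2. Collect blood once selection has cleared parasites without a target barcode, from day 5 after transfection. Dissect midguts about 12 days after feeding and glands at 21 days.
3. Calculate background reads/(background + target reads) for every sample. Accept the donor if mosquito values stay near 50%, with scatter resembling blood. Change it if they sink or become erratic.
4. Run the remaining pools, comparing each target's frequency in mosquitoes with that in the blood they ate. Use only target reads in these denominators.
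5. Check that known transmission mutants are depleted, and confirm candidates with clonal knockouts.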